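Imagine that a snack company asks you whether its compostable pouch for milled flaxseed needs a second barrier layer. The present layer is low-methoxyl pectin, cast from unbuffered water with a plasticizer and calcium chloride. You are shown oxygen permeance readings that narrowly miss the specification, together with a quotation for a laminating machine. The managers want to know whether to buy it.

Before spending anything, look at what accompanies the calcium. With chloride, the mix settles near pH 3.5, where half of pectin's carboxyl groups lack the charge needed for bridging. Propionate raises that toward 4.8 and can slow oxygen, probably by allowing more bridges. So recast with 1.68 grams of calcium propionate per gram of anhydrous chloride, which holds calcium constant. This has not worked everywhere, so check replicates of both films at the pouch's working humidity, multiplying permeance by thickness. Judge the need for lamination from the better recipe.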